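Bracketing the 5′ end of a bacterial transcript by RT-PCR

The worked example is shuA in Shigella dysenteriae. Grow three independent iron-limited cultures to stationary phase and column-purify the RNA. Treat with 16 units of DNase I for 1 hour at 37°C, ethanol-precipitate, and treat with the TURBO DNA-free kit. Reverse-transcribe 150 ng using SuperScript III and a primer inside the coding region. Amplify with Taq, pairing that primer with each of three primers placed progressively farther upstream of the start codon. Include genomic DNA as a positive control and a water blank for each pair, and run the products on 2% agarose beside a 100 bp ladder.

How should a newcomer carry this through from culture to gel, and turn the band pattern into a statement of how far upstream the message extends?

I'll follow the message from the cell onward. Iron limitation relieves Fur repression, so shuA RNA should be present, but it can decay within minutes. I would stabilise each culture at harvest, working under the appropriate containment, and check RNA integrity after the column.

Some chromosome comes through with it, and that could amplify with every primer pair, making untranscribed sequence look like message. The water blank wouldn't reveal this. However, the DNA would have to survive an hour with 16 units of DNase I and then a second digestion, so I expect too little to give convincing bands at ordinary cycle numbers. A reaction without reverse transcriptase for each RNA confirms that cheaply. I would dissolve the ethanol pellet fully and leave the TURBO inactivation reagent behind, since it can inhibit the later enzymes.

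Next, SuperScript III extends the antisense coding-region primer towards the 5′ end. Broken RNA or stable structure could stop it early and shorten the apparent leader. Over a few hundred bases of intact RNA, copied at 50–55°C, enough molecules should reach the end for PCR to detect them. A product then forms only if the cDNA includes the upstream primer's site.

So I would proceed as planned, reverse-transcribing 150 ng from each culture and running all three pairs. Genomic DNA should give all three predicted sizes against the ladder, while the water and no-transcriptase lanes should be empty. If the nearest two pairs give cDNA bands and the farthest doesn't, I would report that the longest detectable message extends at least to the second primer site and probably ends before the third, giving both positions relative to the start codon. If only the nearest works, the end lies between the first two. If all three work, I have only a minimum length and need primers farther upstream. If none works, I would check a coding-region amplicon before concluding anything. Locating the exact nucleotide would take 5′ RACE or primer extension.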